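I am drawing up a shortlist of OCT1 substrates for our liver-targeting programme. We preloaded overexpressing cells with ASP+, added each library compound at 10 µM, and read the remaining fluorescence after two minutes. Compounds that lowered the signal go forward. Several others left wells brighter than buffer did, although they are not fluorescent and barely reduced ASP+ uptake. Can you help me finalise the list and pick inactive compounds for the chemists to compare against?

The wells that stayed brighter than buffer may contain some of your substrates. A transported compound can inhibit OCT1 efflux, possibly after building up inside, and roughly double probe retention in two minutes while well below its Km. Selecting only for faster loss would discard it, and weak uptake inhibition does not make it inactive.

First, measure direct uptake of those compounds by LC-MS in OCT1 and empty-vector cells. Shortlist any with reproducible OCT1-dependent accumulation. Give every proposed inactive comparator the same test.

Next, confirm the retention. Load ASP+ for 60 minutes, wash twice, and follow both cell lines with and without compound at zero, 30 seconds, and 2, 5 and 10 minutes. Report compound-to-buffer ratios.

Finally, recalculate uptake inhibition as 100 × [1 − (treated − empty vector)/(untreated − empty vector)], keeping negative values, which indicate enhanced accumulation when reproducible.

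How often substrates behave this way is poorly established, and brightness alone does not prove transport. Let direct uptake decide the list.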